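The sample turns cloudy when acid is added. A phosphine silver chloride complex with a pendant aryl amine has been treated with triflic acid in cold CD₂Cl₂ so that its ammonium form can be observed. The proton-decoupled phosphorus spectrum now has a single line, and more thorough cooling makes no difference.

AgCl has probably precipitated, leaving a phosphonium salt. Switch to HCl, whose chloride apparently keeps silver on phosphorus as a soluble dichloroargentate. Add one equivalent (0.25 µL of 4 M HCl in dioxane per µmol) to fresh solution in a dry ice bath, and acquire at −70 °C. If the phosphorus signal is featureless, warm to −60 °C and then −50 °C, above which decomposition is likely. A doublet that survives proton decoupling shows retained silver. These conditions derive from one ligand, so verify the temperature limit for yours.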